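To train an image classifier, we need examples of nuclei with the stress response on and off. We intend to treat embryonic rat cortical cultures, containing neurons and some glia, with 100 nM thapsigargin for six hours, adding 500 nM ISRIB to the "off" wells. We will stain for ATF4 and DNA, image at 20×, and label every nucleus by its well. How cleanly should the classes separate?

Labelling by well assumes that every cell in a mixture responds to treatment alike. Yet a drug can silence a marker in one cell type and spare it in the next, so that the treatment no longer tells you the cell's state. Your "off" wells may hold dim glial nuclei among bright neuronal ones, and the classifier would be taught that ATF4-rich neurons are negative.

Be prepared for heavy overlap. At these doses ISRIB can suppress ATF4 in non-neuronal cells while reducing it only slightly in cortical neurons. The drug is still active in those neurons, since their translation partly recovers, but ATF4 does not report that activity. This has no established explanation and is not seen in every lab, so run a pilot plate first.

Include vehicle, thapsigargin alone, thapsigargin with ISRIB, and thapsigargin with the PERK inhibitor GSK2606414 at 2 µM. Add a MAP2 channel, and plot background-subtracted nuclear ATF4 for MAP2-positive and MAP2-negative cells separately. The PERK inhibitor should dim both populations. If ISRIB dims only the MAP2-negative one, take your negative examples from the vehicle and PERK inhibitor wells, and name the class "ATF4 low".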